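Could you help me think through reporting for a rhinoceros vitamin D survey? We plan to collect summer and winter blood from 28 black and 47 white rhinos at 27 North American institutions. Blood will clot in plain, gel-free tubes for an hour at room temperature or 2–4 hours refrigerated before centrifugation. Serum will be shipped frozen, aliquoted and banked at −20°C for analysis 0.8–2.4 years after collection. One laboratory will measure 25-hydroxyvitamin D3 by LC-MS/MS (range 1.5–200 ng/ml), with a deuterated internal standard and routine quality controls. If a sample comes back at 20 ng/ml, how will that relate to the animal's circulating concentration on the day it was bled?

The detail that catches my eye is storage at −20°C for 0.8–2.4 years, because any steady loss would make older samples read lower and could distort seasonal comparisons. However, 25-hydroxyvitamin D3 is a very stable serum analyte. It is largely bound to vitamin D binding protein, and it tolerates days at room temperature, several freeze-thaw cycles and years frozen. Any loss over your storage period should be small beside assay variation, and a few hours of clotting is of no consequence. The deuterated standard corrects for extraction losses and ion suppression, and 20 ng/ml is comfortably inside the measuring range.

A result of 20 ng/ml therefore means that the animal's circulating total 25-hydroxyvitamin D3 was about 20 ng/ml (50 nmol/l) on the day it was bled. Allow ordinary analytical uncertainty, roughly 10% or 18–22 ng/ml, with the laboratory's quality controls supplying the actual figure. Report the value as measured, without a storage correction, and give the storage conditions in your methods.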